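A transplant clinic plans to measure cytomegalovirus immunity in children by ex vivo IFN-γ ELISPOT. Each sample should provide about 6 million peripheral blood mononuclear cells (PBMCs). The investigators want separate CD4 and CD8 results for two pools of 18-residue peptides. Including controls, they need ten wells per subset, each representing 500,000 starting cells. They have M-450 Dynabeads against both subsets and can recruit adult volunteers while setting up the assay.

**1. How could one sample fill all the wells?**

Depleting one subset from each half yields only six wells per subset. Keeping both fractions of one anti-CD8 separation yields twelve.

Count the PBMCs and mix them with about five washed anti-CD8 beads per expected CD8 cell for 20 minutes at 4°C. Apply the magnet and save the unbound cells for CD4 wells, confirming over 95% CD8 depletion, for example by flow cytometry. Wash the captured cells twice and use them, beads included, for CD8 wells. Never capture CD4 cells instead, as they lose substantial signal.

Suspend each fraction in 1 ml per 5 million starting PBMCs and plate 100 µl per well. Add each peptide to 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4. The low dose weakens or abolishes CD8 responses to long peptides, and the high dose lowers CD4 counts. Incubate for 24 hours and report spots per 500,000 starting PBMCs.

**2. Why can captured CD8 cells respond without added antigen-presenting cells, and does the explanation matter?**

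Adding or removing presenting cells does not alter CD8 counts. They are probably unnecessary or not limiting at 3.3 µg/ml, although a few may travel with the beads and be enough. That question is unsettled, as is the reason the higher dose lowers CD4 counts. Neither changes the procedure: add no presenting cells and use both doses.

**3. What must happen before the children are tested?**

Captured cells match CD4-depleted PBMCs for known herpes simplex virus 2 responses, but cytomegalovirus needs its own check. Prepare both from equal starting numbers in two or three adult responders, one of them weak. Run replicates at 3.3 µg/ml per peptide with matched DMSO-only controls. This tests performance and cannot reveal the mechanism. Adopt the single separation if background is low and counts agree within replicate scatter. Otherwise, retain two depletions.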